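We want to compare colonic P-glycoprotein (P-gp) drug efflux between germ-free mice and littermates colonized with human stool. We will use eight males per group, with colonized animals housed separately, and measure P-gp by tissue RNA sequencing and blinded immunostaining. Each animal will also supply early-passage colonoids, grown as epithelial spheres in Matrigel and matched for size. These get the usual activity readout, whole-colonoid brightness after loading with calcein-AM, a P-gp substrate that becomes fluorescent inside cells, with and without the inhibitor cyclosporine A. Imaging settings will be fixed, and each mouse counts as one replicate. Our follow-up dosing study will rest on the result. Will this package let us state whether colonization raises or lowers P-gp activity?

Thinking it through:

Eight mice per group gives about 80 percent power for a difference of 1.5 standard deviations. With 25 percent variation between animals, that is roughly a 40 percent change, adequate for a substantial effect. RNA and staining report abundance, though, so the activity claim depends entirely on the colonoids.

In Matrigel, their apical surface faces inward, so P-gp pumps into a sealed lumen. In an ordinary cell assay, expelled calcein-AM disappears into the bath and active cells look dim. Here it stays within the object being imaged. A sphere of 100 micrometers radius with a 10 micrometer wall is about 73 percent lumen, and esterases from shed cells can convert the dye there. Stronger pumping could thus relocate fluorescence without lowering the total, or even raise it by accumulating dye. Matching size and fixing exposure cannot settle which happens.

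Since fluorescence requires cleavage, what if the groups also differ in esterase activity? Suppose dye is hydrolyzed at rate h, pumped out at p and leaks out at d. The fraction trapped is h/(h + p + d), and complete inhibition multiplies it by 1 + p/(h + d). Starting with all three equal, quadrupling h while doubling p raises trapping from 0.33 to 0.57 and shrinks the cyclosporine response from 1.5 to 1.4. Both readouts would suggest less pumping when it had doubled.

Those numbers are only illustrative, and algebra cannot say whether h changes. It took experiments to find that gut microbes can induce carboxylesterases together with P-gp, and evidence linking that to colonoid brightness remains slight. Initial hydrolysis rates in cell extracts would reveal such an imbalance.

My answer is a firm no for activity, although the expression data remain useful. Measure digoxin efflux ratios across colonoid-derived monolayers from each mouse, with and without tariquidar, and compare the inhibitor-sensitive component. Include a paracellular leak marker, and make sure the cultures still reflect tissue P-gp levels.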